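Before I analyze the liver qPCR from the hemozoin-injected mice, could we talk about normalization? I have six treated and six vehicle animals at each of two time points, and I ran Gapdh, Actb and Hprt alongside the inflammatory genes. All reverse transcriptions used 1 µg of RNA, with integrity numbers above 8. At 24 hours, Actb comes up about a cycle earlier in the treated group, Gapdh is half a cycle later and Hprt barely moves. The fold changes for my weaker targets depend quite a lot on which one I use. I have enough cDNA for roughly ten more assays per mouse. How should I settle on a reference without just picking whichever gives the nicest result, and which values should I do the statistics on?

I'd use the geometric mean of about three references, chosen for stability by a rule you write down before recalculating any targets. Hprt is the best of your current set, but I'd want support for it. Actb could really be rising with inflammation and leukocyte recruitment, and using it would halve your apparent inductions, while Gapdh would inflate them about 1.4-fold. Equal input of good RNA makes the raw Cq values informative, although it doesn't control for reverse transcription efficiency.

Spend four assays on candidates from different pathways, such as Tbp, Ppia, Rplp0 and Ywhaz, keeping the rest for repeats. Avoid B2m, which responds to interferon. Run all 24 samples for each gene on one plate, and check melt curves and efficiency, aiming for 90 to 110% on a dilution series of pooled cDNA.

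Rank all seven with NormFinder, specifying the four treatment and time groups. I prefer it to geNorm here because geNorm can favor genes that shift together. A reasonable rule is to take the best three whose treated and vehicle means differ by less than about 0.3 cycles at both times, then use that set throughout. If only two qualify, use those. If nearly everything shifts together, suspect RNA quantification or a reverse transcription batch effect.

Do the statistics on ΔCq, with one value per mouse. Average the technical replicates, then subtract the mean reference Cq from the target Cq, which is equivalent to geometric mean normalization. Fit a two-way ANOVA with treatment, time and their interaction, compare treated with vehicle at each time, and apply a Holm correction across your planned comparisons. Convert the differences and confidence limits to fold changes afterward, using 2 to the power of minus ΔΔCq.

Finally, check the weak targets against Hprt alone and report any conclusion that changes. Treat changes below about 1.5-fold cautiously, especially at Cq values above 32, where sampling noise grows.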